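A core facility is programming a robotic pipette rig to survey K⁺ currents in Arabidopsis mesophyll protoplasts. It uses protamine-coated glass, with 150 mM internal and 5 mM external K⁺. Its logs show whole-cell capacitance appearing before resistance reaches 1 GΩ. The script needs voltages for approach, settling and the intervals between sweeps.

**Which voltage belongs in those fields?**

Enter 0 mV in all three, although K⁺ channels remain open there.

**Why not switch automatically to −70 mV on contact?**

These cells open without a gigaseal, and negative holding then often drives a growing inward current until they are lost. Brief negative pulses are tolerated. The evidence is one laboratory's experience, so track survival on this rig.

**When should sweeps begin?**

Start once the current has declined and stabilized, usually within ten minutes, and small steps confirm acceptable access and input resistance.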